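A frog egg cell making a light-driven ion pump should pass current when illuminated. With a fluorescent protein fused directly to the pump's tail, it may pass none, possibly because the tag obstructs pumping or delivery to the surface. A working pump can thus be written off.

Chemists who attach different dyes to two peptide building blocks can watch them mix within fibers. Swap the dyes, however, and the apparent mixing can change, probably because each dye disturbs its carrier differently. In both cases, repeating the measurement with the same labels leaves their contribution hidden.

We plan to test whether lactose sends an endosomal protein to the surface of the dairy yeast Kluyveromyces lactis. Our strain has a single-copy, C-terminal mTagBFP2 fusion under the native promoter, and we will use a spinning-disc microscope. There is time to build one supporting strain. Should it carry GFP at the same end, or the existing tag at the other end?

The choice turns on which part of the label gets varied. An added group can disrupt interactions or introduce its own, and a comparison cannot clear a component that both versions contain. The endosomal protein is our pump or building block, and the fluorophore is our dye. If that fluorophore encourages surface signal, two blue strains could agree on a trafficking event that does not exist.

There is specific reason for concern. In budding yeast, many mTagBFP2 fusions give a spurious plasma membrane ring that appears in one experiment and vanishes in another, even though untagged and colocalization controls look satisfactory. Its cause is unknown, and whether it occurs in K. lactis needs checking.

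Build the GFP strain, with the same promoter, linker and copy number. Image it beside the blue strain, with and without lactose, on three or more days, and record each day's fraction of ringed cells. Real relocalization should follow lactose repeatedly with both tags. Report a ring confined to the blue strain as a probable tag artifact.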